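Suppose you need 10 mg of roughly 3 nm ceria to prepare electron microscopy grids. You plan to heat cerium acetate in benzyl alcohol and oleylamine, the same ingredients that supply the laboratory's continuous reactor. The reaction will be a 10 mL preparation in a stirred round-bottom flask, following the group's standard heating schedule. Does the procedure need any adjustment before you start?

1. Keep the ordinary flask procedure, since it gives the roughly 3 nm particles you need. This mixture causes trouble when pumped alone through narrow heated tubing, which it clogs. There the remedy is to co-feed water and let it boil, giving particles of about 6 nm. Your flask has no narrow passage to block, so leave the water out.
2. Dry cerium(III) acetate hydrate at 130 °C for 10 minutes, so that each preparation starts from similarly treated salt.
3. Stir 0.47 mmol with 7 mL of benzyl alcohol and 3 mL of oleylamine. These amounts preserve the usual proportions at your scale.
4. Heat on the standard schedule in a fume hood, with the flask vented so that pressure cannot build. Keep stirring to even out the temperature.
5. Cool the mixture and wash the particles three times with ethanol and cyclohexane, because leftover solvent and free amine contaminate microscope images.
6. Vacuum-dry at room temperature to remove the wash solvents, then disperse what you need and prepare the grids.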